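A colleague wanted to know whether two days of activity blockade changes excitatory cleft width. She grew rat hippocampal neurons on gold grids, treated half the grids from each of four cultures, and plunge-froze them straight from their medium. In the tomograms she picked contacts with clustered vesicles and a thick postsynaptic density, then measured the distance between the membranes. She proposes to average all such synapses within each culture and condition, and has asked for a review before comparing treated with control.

Her averaging is appropriate, and she can go ahead.

Pooling clefts becomes risky when terminals have been isolated by homogenization. Some then keep a sealed postsynaptic compartment, while others keep only an open membrane patch. The open ones can have clefts about 30% wider than intact synapses despite a convincing postsynaptic density, so the two kinds must be measured separately. Her neurons, however, were grown on the grids and frozen in place. Each postsynaptic membrane still belongs to a whole cell, and there are no isolation classes to separate.

She should finish the analysis in the ordinary way.

1. Hide the treatment labels, so that expectations cannot influence which contacts are kept or how they are traced.
2. Apply the same inclusion criteria to every tomogram: a vesicle cluster, a thick postsynaptic density and two clearly resolved membranes. Contacts seen edge-on work best, because the missing wedge blurs membranes lying in the plane of the grid.
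3. Confirm the pixel size, and use identical reconstruction and filtering settings for both conditions.
4. Choose one pair of landmarks and state it. Distances between bilayer centers run about 4–5 nm larger than the gap between the facing surfaces.
5. Measure perpendicular to the membranes at evenly spaced points along the postsynaptic density, and average these to obtain one width per synapse.
6. Average the synapses within each culture and condition, then subtract control from treated for each culture.
7. Report the mean of the four differences with its 95% confidence interval, which is the mean ± 3.18 × s/√4, where s is the standard deviation of those differences.

The cultures are her independent replicates, so the last two steps matter most. The resulting interval shows how large a change in cleft width her data support.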